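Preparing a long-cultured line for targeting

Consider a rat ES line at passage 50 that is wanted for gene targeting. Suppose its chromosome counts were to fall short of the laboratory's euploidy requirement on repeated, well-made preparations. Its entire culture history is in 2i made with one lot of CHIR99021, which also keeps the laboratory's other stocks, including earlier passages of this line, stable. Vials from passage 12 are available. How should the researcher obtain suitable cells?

The inhibitor deserves suspicion when aneuploidy follows a change in its source. Such a change can leave half or more of rat ES cells aneuploid within a few passages without visibly affecting growth, which is why an unfamiliar product is first compared with the proven one by karyotype. Here the cells have only ever met one lot, and that lot keeps other stocks stable. Shopping for another would introduce an untested reagent while leaving the abnormal cells in place.

Good inhibitor does not abolish aneuploidy. Roughly a sixth to a third of cells are ordinarily affected, with late passages likely toward the upper end, and an old culture can become unfit for a demanding experiment.

The ordinary remedy therefore applies. Thaw a passage 12 vial into the established medium, expand it briefly, and confirm by routine karyotyping that it meets the requirement, recording supplier and lot. If the late culture carries something irreplaceable, subclone it and karyotype the clones to find a suitable one. Otherwise, keep the same inhibitor and target the earlier stock.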